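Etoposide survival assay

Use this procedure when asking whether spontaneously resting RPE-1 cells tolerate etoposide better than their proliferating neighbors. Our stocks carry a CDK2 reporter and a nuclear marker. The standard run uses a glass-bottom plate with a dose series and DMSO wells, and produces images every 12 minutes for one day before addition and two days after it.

1. Quantify CDK2 through the final frame, because etoposide can make cycling cells quiescent after you have labeled them.

2. Report numbers and survival for three kinds of lineage: previously quiescent, newly quiescent and always cycling. Merging the last two lets protected cells raise the cycling group's survival, hiding the effect.

3. Repeat using only cells alive after most switching has finished, since earlier deaths unfairly penalize the always-cycling class.

4. Include p21-null cells in drug and DMSO. They lack spontaneous quiescence, so excess drug-induced death supports, without proving, protection.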